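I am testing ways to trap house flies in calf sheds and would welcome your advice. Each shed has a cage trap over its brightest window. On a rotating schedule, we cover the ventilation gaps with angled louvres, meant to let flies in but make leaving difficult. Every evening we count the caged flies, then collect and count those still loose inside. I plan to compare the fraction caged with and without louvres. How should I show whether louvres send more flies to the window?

Make the number caged per shed-day your main outcome. If louvres also discourage flies from coming in, fewer will be loose, and your fraction could gain around 20 percentage points while the cages take no more than before.

1. Set out caged, loose and combined counts for each arrangement.
2. Fit a count model to each, including shed and date, to obtain louvred-to-open ratios with confidence intervals.
3. Using pooled counts, divide the caged ratio by the loose ratio. That is the odds ratio for your fraction, and its two parts reveal where any change arose.
4. Only then interpret. More caged flies with a steady or larger total would support your idea. Fewer loose flies with no more caged would leave better trapping unproven, however significant the change in the fraction. If the total also shrinks, mention reduced entry as a possibility.

This advice comes from a small body of mosquito research on which laboratories disagree. Check it against your shed counts, and remember that a wide interval does not exclude a benefit.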